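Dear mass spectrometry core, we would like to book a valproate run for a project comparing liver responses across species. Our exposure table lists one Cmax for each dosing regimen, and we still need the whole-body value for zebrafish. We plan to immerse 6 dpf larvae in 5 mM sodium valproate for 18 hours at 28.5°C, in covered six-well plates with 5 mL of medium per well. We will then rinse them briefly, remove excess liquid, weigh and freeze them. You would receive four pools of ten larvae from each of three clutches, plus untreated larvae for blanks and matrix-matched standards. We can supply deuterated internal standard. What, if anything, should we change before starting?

Each well holds 25 micromoles of valproate. Ten larvae weigh a few milligrams, so even at the bath concentration they would contain only about 20 nanomoles. Depletion is therefore negligible, and covered wells should lose little water overnight. Even a hundredth of that tissue amount should be measurable, and your matrix standards and deuterated internal standard address recovery and ion suppression.

Loss during rinsing is also unlikely to matter much, since a rinse takes seconds and whole-body exchange probably takes hours. Adhering water will add some weighing error, but consistent draining should keep that tolerable for a comparison across species.

The harder issue is that your table needs a maximum, and you are sampling once. With a constant bath and constant clearance, concentration would climb towards a plateau, making 18 hours a good choice. Valproate is less than 1% uncharged near neutral pH, which slows entry, but larvae are so small that much of the uptake could still happen within several hours.

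That leaves time for the balance to shift. At 6 dpf, the liver and kidney are functioning, and conjugation and excretion can increase over hours, pulling the concentration down from an early peak, although results on such a decline differ between labs. Conversely, 5 mM may injure the larvae enough to slow clearance and keep it rising. These changes run on about the same timescale as your exposure, so I cannot assume the last value is the highest. Four pools at that time would improve precision without revealing an earlier peak.

I would keep the twelve pools but collect one per clutch at 2, 5, 10 and 18 hours, each from its own well. Report the highest mean as the observed whole-body Cmax, with its time. Buffer the medium to the pH used in your liver experiments, since a shift of 0.3 units changes the uncharged fraction twofold, and confirm heartbeats at collection. I am unsure when the peak will fall, but fairly confident this is the only redesign you need.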